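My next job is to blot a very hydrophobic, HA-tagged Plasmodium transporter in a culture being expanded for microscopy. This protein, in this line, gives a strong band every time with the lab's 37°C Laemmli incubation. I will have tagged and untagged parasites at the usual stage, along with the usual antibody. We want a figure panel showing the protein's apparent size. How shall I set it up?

Sample temperature becomes a concern when a very hydrophobic protein gives no band. In Plasmodium lysates, such a protein can be missed after 37°C treatment and seen after room-temperature incubation, going by uncontrolled bench experience with one example. My transporter already gives a strong, dependable band at 37°C. That record belongs to the very protein and line I am blotting, so I am not borrowing confidence from some other membrane protein. The established protocol is the right one.

I will begin by harvesting both cultures at the usual stage, matching parasite numbers so that the control lane is a fair guide to background.

Next I will make the lysates with protease inhibitors and digest with DNase I for 30 minutes at 37°C, so that they pipette cleanly without boiling.

Each then gets an equal volume of 2X Laemmli buffer, containing 4% SDS, 20% glycerol, 125 mM Tris-HCl pH 6.8, 10% β-mercaptoethanol and 0.02% bromophenol blue. Both tubes go into the 37°C block for our normal time.

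I will load equal amounts next to a molecular weight ladder, run the gel and transfer with our standard settings. Blocking, anti-HA incubation, washes and detection all follow the existing sheet, and I will choose an exposure that leaves the band unsaturated.

To read the blot, I will identify the band present in the tagged lane and absent from the untagged one, then estimate its size against the ladder. Membrane proteins often migrate anomalously and can appear about a fifth smaller than calculated, so the legend will give both apparent and predicted masses.

I will book the block at 37°C and run one gel with the ladder, the untagged control and the tagged sample.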